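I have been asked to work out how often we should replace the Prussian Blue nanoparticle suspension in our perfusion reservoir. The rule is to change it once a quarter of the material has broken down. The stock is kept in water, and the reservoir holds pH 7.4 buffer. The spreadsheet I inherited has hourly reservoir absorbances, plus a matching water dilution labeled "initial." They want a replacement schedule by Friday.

That "initial" value was measured in water, while everything else was measured at pH 7.4. The transfer alone reversibly blue-shifts the band and cuts absorbance by about a fifth in seconds. It would use up most of our allowance without destroying anything, and I would schedule replacements far too often.

I'll repeat the run, blanking with reservoir buffer and reading within a minute of mixing stock into it at working temperature. The replacement interval is the time when A(buffer, t) / A(buffer, zero), at one fixed wavelength, reaches 0.75.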